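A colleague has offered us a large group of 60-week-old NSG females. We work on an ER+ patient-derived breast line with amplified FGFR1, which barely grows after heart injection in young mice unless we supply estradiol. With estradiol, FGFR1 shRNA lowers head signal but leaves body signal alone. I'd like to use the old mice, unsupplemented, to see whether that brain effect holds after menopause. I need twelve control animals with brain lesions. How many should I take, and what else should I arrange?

The biggest thing to arrange is care for heavy disease outside the brain. At that age, a line like yours may grow in the body of nearly every mouse, and in the brain of most, with no estradiol at all. Taking out the ovaries is unlikely to prevent it. "Barely grows" describes your cells in young recipients and should not be carried over.

Settle your euthanasia criteria for systemic burden now, and draw separate head and body regions at every scan. Keep the imager available for several months. Brain outgrowth will be slower than you are used to with estradiol, and some animals may have to leave the study before it is measurable.

For numbers, use mice injected = affected survivors wanted/(survival × incidence among survivors). Working guesses of 0.65 and 0.8 give 12/0.52, or 24 controls after rounding up. Take about 29 for 90% assurance, and match that in the shRNA arm. Old age can claim anywhere from a fifth to half of a group. These guesses are loosely supported and may not suit your line, so inject a few mice first and revise them. If an inhibitor comes next, check that those animals tolerate it.

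Put control and shRNA cells into four kinds of host: old intact, old ovariectomized, and young ovariectomized with or without hormone. Size each arm using rates for its own age. That layout keeps age distinct from estrogen status. Make body burden a planned outcome, because your apparently brain-specific FGFR1 effect may well extend to other organs in old mice.

Call a region positive only when its signal keeps rising above tumor-free background. At the end, examine the organs individually ex vivo, and count parenchymal lesions on coded, evenly spaced brain sections.

If tumors flourish in the old ovariectomized group, you can conclude that they do not need ovarian estrogen there. They might still use estrogen from other tissues, and how aging enables the body growth remains an open question.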